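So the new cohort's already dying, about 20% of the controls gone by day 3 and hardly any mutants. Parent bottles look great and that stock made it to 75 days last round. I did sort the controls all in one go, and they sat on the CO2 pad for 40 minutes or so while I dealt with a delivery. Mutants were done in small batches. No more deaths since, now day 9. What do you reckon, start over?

Yes, I'd set up both genotypes again, and keep this cohort running as a pilot. The 40 minutes on the pad is very likely the cause. Dry CO2 dehydrates and chills flies as well as starving them of oxygen, and newly eclosed ones take it badly. A burst of deaths that then stops, with healthy parent bottles, gives you little reason to worry about the stock.

The survivors may well live normally, but only the controls had that treatment, so you can't separate it from genotype. Lasting damage would flatter your mutant, while losing the frailest controls could push things the other way. Dropping the early deaths fixes neither, and restarting now costs much less than doubting the result in three months.

Collect from the current bottles if they're still yielding their first generation at matched density, or otherwise set fresh ones. Tip the new adults onto food without gas, let them mate for 48 hours, then sort in batches small enough to be off the pad within about five minutes. Alternate genotypes, use the lowest flow that keeps them still, and bubble the gas through water if you can. Leave the vials on their sides until the flies wake so they don't stick in the food. If you're interrupted, sweep them back into a vial first.

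Have a quick look at which vials the deaths came from, too. Losses spread across the controls fit the pad, whereas losses in just one or two suggest wet or cracked food. If the new controls also die early despite brief sorting, try a fresh food batch and then check for infection.

If flies are scarce or this is only a first look, carrying on is reasonable. Analyse both groups from day 4, show the full curves alongside, and note the exposure. You'd need an independent repeat anyway, so the new cohort is hardly extra work.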